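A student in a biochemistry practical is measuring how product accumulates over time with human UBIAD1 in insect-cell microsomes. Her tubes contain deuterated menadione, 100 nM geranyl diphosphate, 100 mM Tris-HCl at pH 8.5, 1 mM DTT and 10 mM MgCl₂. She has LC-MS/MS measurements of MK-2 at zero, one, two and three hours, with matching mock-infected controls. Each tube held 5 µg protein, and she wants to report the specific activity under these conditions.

**1. When does the customary magnesium supplement work against this enzyme?**

It does so when microsomes are making MK-4 from about 100 nM geranylgeranyl diphosphate. That reaction is fastest without added magnesium, whereas the geranyl and farnesyl reactions speed up with additions as high as 30 mM. The supplement must therefore suit the donor.

**2. Does she need to repeat the practical in another buffer?**

No, she does not. She used only geranyl diphosphate, and MK-2 formation increases between 1 and 30 mM MgCl₂. Her ordinary buffer is appropriate, and the measurements can be analyzed as they stand.

**3. How should she calculate and report the activity?**

She should subtract the mock values, plot picomoles of MK-2 against hours, and divide the slope of the linear portion by 0.005 mg. Her report should state the donor, pH and magnesium concentration. Because laboratories have obtained differing responses, anyone repeating this with another preparation should check its pH optimum and run a magnesium series starting at zero.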